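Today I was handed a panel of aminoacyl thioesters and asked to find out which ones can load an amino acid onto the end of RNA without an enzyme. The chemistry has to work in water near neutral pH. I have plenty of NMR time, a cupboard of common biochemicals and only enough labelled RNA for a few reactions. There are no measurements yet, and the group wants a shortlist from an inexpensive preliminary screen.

My biggest decision is what stands in for the RNA. I instinctively reach for a 5′-nucleotide, since it is soluble and looks like a piece of the chain. But the chain's phosphate is a diester with one charge. Mono-, di- and triphosphates carry more charge and react far less, so I could end up rejecting good donors. The probable explanation is a higher diol pKa, although that is an inference. Nor can I count on phosphate to relay the acyl group.

So I'll use bare adenosine, which reacts about as well as a diester. My synthetic training says its primary alcohol will take over, but in this chemistry that position is barely touched. I can't simplify further to glycerol, which is unreactive.

Each tube gets 20 mM adenosine and 200 mM thioester, amine unprotected, in 0.5–1 M MES at pH 6.5 and room temperature. If solid remains, I'll go down to 2 mM adenosine. I won't hurry things at pH 8–9, where I'd lose yield, selectivity and stability.

I'll watch H1′ for a day or longer and take yield as the 2′-ester, 3′-ester and bis-ester together over all adenosine species. A simple alanine donor should reach a fifth to a quarter. The 2′-deoxy and 2′,3′-dideoxy analogues should stay nearly unchanged if the diol is responsible. Since other groups' results are mixed, I'll also put AMP beside adenosine and see the difference for myself.

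Hits then go onto the labelled RNA, annealed to its complement so that internal hydroxyls don't inflate the count. I'll run cold denaturing gels near pH 5 to retain the esters, with a 3′-phosphate-ended duplex as my negative control.

I won't trust narrow rankings, or assume yields survive overhangs or catalytic folds. If we move to enzymes, organic solvents or much stronger donors, I'll first compare nucleoside, monoester and diester against short RNA.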